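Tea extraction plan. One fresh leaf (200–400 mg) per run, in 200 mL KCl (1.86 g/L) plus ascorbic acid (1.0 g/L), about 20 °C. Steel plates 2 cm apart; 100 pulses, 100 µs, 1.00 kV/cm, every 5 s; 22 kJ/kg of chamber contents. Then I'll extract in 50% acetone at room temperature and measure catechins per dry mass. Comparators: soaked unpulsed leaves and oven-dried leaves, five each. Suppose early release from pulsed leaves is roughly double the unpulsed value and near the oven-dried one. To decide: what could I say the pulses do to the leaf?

Let's follow a leaf cell through the run. It starts with catechins held in its vacuole, sitting in dilute, mildly acidic salt solution. Then we apply 1 kV/cm, which across a cell a few tens of micrometres wide gives roughly a volt or more at the membrane. That is enough to open pores, and we repeat it for a little over eight minutes.

Does the cell also get cooked? We divide 22 kJ/kg by about 4.2 kJ/kg per degree and get a rise of roughly 5 °C, even with no cooling. Five seconds between pulses lets local heat spread through a thin leaf into the bath. We would need something like 50 °C to damage membranes thermally this quickly, and we finish near 25 °C. Since the comparators are extracted at the same room temperature, that warmth cannot explain a doubling.

Next, our leaky cell waits for the remaining pulses and the transfer. Its catechins can now meet polyphenol oxidase or escape into the bath. Ascorbate and acidity limit oxidation where they penetrate, and the cuticle slows escape. More importantly, both losses would lower what we recover from pulsed leaves, so they could shrink the advantage but would not create it. We should simply transfer promptly.

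Finally the cell meets 50% acetone, which disrupts membranes itself. Unpulsed cells will therefore open too as the solvent reaches them, and the pulsed cells have a head start. The soaked comparator accounts for what the bath alone does.

So we can say that the pulses make the leaf more permeable, most plausibly by electroporating its cell and vacuolar membranes with little heating, and roughly double early catechin release, to about the level achieved by oven drying. That is a conclusion about extraction speed, and it does not imply more catechin in the leaf or the same structural damage as drying.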